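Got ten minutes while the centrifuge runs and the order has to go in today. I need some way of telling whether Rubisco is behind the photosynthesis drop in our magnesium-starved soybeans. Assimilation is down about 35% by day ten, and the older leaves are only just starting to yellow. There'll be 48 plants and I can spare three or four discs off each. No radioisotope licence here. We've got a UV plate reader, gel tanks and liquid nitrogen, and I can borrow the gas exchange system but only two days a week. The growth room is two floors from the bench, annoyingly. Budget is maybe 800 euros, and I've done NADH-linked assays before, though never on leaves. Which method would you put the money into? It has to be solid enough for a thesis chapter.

Put the money into the NADH-linked Rubisco assay, measuring initial and total activity. It is well accepted and separates reduced activation from lost capacity.

Order RuBP (high purity, as contaminants inhibit), NADH, ATP, phosphocreatine, creatine phosphokinase, phosphoglycerate kinase and GAPDH. Add Bicine, DTT, PVPP, protease inhibitors and UV-transparent plates if needed. Price the RuBP and enzymes first, as they will take most of the budget.

- Freeze discs in liquid nitrogen in the growth room, under the lights, because activation changes during the walk downstairs. Match leaf position and time of day. Use one disc for activity, one for chlorophyll and one for magnesium, keeping any fourth spare.
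- Grind in about 1 mL of cold 50 mM Bicine pH 8.2, 20 mM MgCl2, 1 mM EDTA, 5 mM DTT, 1% PVPP and inhibitors. Spin for a minute and assay immediately, since buffer magnesium can reactivate the enzyme and hide your effect.
- Assay 5 µL in 200 µL at 25°C and 340 nm. Start with 100 mM Bicine pH 8.2, 20 mM MgCl2, 10 mM bicarbonate, 5 mM each of DTT and phosphocreatine, 1 mM ATP, 0.4 mM NADH, 0.6 mM RuBP and about 20 U/mL of each coupling enzyme.
- For total activity, preincubate for five minutes before adding RuBP. Subtract a blank without RuBP, correct for path length, and count two NADH per CO2.

Practise on spare leaves until doubling the extract doubles the rate. Report per leaf area, and run leftover extract on Coomassie gels to estimate Rubisco amount.

Use your gas exchange days for A/Ci curves on five or six plants per treatment, including day ten. Lower apparent Vcmax with a matching fall in initial activity would make a good case for Rubisco. If both hold steady, look to stomata, electron transport or sugar accumulation.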